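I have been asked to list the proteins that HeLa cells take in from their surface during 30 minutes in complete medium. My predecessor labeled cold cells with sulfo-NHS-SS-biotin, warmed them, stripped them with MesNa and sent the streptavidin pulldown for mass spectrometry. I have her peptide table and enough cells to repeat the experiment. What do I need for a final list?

Her table could include proteins that never left the surface, because the beads also capture biotin that MesNa missed. I cannot borrow a figure for that residue, since it ranges from below 0.1% to roughly 2% between HeLa labs, and uptake varies too.

I will therefore fix and permeabilize cells, stain with fluorescent streptavidin and run flow cytometry, taking unstripped cells as the total. Labeled, never-warmed, stripped cells give the residual fraction r. Warmed, stripped cells minus that background give uptake f. The contaminating share is r(1 − f) / [f + r(1 − f)], so a protein with both at 2% is half background.

If that threatens my list, I will strip, quench and give the intact cells 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes on ice. Five washes follow, or leftover streptavidin would hide internalized biotin at lysis. A never-warmed sample gets identical processing, and I will subtract its peak areas peptide by peptide.

Evidence for blocking is thin and labs' results differ, so I must confirm that control staining falls to unlabeled levels while intracellular staining survives.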